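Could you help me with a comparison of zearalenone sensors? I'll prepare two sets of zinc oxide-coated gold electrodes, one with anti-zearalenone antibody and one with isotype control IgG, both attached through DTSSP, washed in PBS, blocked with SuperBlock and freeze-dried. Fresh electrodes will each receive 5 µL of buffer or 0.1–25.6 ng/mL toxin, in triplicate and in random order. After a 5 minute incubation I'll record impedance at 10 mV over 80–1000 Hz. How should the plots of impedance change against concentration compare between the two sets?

If I imagine getting a convincing but false curve, my first suspect is the electrode drifting during incubation. Freeze-dried protein rehydrates and zinc oxide equilibrates with the buffer, so some drift is likely. But every electrode is fresh, equally timed and randomly ordered, and the buffer blanks experience the same settling. To mimic binding, drift would have to track concentration only on the specific antibody. I would expect an offset and some scatter instead.

What might the isotype control miss? The two antibodies could coat at different densities, giving different baselines or sensitivities to nonspecific adsorption. Yet the toxin reaches only about 80 nM and both surfaces are blocked, so I doubt adsorption could create a substantial false slope. I would express each set's change relative to its own blank and keep any stock solvent constant across doses.

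I therefore expect the anti-zearalenone plot to show a growing magnitude of impedance change, roughly linear against log concentration over its working range and possibly flattening at the top. The isotype plot should stay nearly flat, close to buffer. The sign depends on the interface, and separation should be clearest towards the lower frequencies, where interfacial capacitance contributes most. That difference in slopes would indicate specific binding.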